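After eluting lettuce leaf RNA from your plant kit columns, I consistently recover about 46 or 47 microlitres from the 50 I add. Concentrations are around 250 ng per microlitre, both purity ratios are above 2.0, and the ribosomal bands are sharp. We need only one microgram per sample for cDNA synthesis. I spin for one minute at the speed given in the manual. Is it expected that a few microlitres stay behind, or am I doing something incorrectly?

Yes, that is expected, and you are doing nothing wrong. The silica membrane normally retains a few microlitres, so recovering 46 or 47 from 50 is a good result, and there is no need to spin longer or elute again.

You have about 11.5 micrograms of RNA per sample, and the purity ratios and sharp bands indicate that it is clean and intact. At 250 ng per microlitre, 4 microlitres gives you the microgram you need, so each preparation covers about eleven cDNA reactions.

If the cDNA is for qPCR, include a DNase step unless you have already done one, and run a control without reverse transcriptase. Store the remaining RNA at minus 80 °C in a few aliquots to avoid repeated thawing.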